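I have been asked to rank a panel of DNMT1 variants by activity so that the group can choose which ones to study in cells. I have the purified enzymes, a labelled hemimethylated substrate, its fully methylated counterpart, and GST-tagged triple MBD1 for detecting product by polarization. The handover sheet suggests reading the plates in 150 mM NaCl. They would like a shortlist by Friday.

Polarization reports methylation only if the detector binds product better than substrate. Triple MBD1 essentially doesn't at 150 mM NaCl, at least without competitor DNA, which is untested. Every variant could look dead. I'll run the reactions without NaCl, since it inhibits DNMT1, then add an equal volume of 3 µM detector in 800 mm-free buffer made up to 800 mM NaCl. That gives 1.5 µM and 400 mM, where nonspecific binding should be suppressed. Other groups have had mixed results, so I'll rank nothing until my own substrate and product mixtures give a clear, linear response.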